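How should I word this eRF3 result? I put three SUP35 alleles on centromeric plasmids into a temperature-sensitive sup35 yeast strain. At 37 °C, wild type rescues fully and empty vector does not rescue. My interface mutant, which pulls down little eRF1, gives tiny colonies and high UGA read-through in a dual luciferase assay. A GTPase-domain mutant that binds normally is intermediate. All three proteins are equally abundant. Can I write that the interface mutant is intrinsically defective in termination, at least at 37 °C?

**Best answer:** Not yet, even for 37 °C. Heat-inactivated chromosomal eRF3 may still be in the cell, holding on to eRF1. Wild type competes well against it, but a weak binder loses and looks worse than it is. Neither equal expression nor empty vector tests for this.

At simple equilibrium, the mutant's share of bound eRF1 is (M/Km)/(M/Km + R/Kr), where M and R are the free mutant and resident concentrations and Km and Kr are their dissociation constants. With equal free concentrations, tenfold weaker binding leaves the mutant about a tenth. The same affinity might be adequate with no rival.

The first step below matters most.

1. Remove the resident protein. Put chromosomal SUP35 under a doxycycline-repressible promoter, or shuffle your plasmids into a deletion strain. Confirm the loss on a blot that distinguishes the two products.
2. Repeat complementation with identical constructs. Your normally binding GTPase mutant should score similarly in both hosts.
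3. Include 37 °C for the new host, since your mutant could itself be heat sensitive.
4. Remeasure read-through there, because your existing reporter data share any bias. Percent read-through is 100 × (firefly/Renilla for UGA)/(firefly/Renilla for a sense codon).
5. Compare hosts at the same temperature. If only the weak binder recovers, suspect competition and check by re-expressing the temperature-sensitive protein. Any defect remaining after removal belongs to the mutant.

Retest good rescuers too whenever a protein assembles with itself, because resident subunits can hide defects, apparently through mixed assemblies.

Results vary between labs, and competition disappears if the resident protein is degraded or stops binding, so let your own host comparison decide. For now, write that the mutant "complements poorly in the temperature-sensitive background, possibly because of competition for eRF1."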